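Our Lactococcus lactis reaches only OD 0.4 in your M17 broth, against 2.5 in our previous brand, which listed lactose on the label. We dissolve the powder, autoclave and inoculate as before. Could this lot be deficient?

The likeliest explanation is missing sugar. Many M17 powders are supplied without it so that you can choose your own, whereas your previous brand included lactose. An OD of about 0.4 is what you might expect from the small amount of carbohydrate in the peptones and extracts. Check the ingredients and preparation instructions on our bottle to see whether lactose needs adding separately.

If so, make a 10% (w/v) lactose solution and filter sterilise it or autoclave it separately. Add 50 mL to 950 mL of autoclaved broth cooled below 50 °C, giving the usual 5 g/L. Sterilising the sugar separately limits browning, and you can supplement any sterile broth you have already made. Use glucose at the same concentration for MG1363, NZ9000, IL1403 or other strains that lack the lactose plasmid, but stay with lactose if you rely on it for plasmid selection.

To confirm the cause, inoculate three tubes from the same starter at 1%: our broth alone, with lactose, and with glucose. Include the previous brand if you have any left, and incubate overnight at 30 °C without shaking. If sugar restores the OD to around 2 to 3, the lot is fine. Dilute dense samples before reading, and blank against the matching medium, since brands differ in colour.

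If our label already lists lactose, or added sugar doesn't help, check the amount of powder per litre, which varies between brands, and that the pH after autoclaving is close to 7. Should both be correct, the lot could be at fault. Send us the lot number, your strain and the tube results so that we can investigate, and use your previous brand for urgent work in the meantime.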